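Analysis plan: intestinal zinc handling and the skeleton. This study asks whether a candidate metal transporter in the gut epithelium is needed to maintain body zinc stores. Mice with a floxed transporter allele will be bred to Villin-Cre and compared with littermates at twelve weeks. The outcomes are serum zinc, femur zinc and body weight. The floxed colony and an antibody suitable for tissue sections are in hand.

**Condition for starting.** Cohort breeding will wait until deletion is shown to be complete, because unrecombined crypts could absorb enough zinc to produce a false negative. Villin-Cre lines differ in this respect. At Lsd1, Tg(Vil1-cre)20Syr can leave up to about two-fifths of the epithelium intact and the animal healthy, whereas full deletion with JAX 021504 brings diarrhea and poor growth. We will therefore start with JAX 021504, confirmed by stock number.

**Breeding.** The driver will be crossed to fl/fl, and Cre-positive fl/+ progeny crossed to fl/fl again. Knockouts and Cre-negative fl/fl controls should each make up one quarter of the offspring.

**Qualification.** Several early knockouts will provide Swiss rolls of duodenum, jejunum, ileum and colon for transporter staining. Stroma will be the positive control if it expresses the protein, and control epithelium otherwise. For each mouse and each segment that normally shows crypt staining, we will calculate:

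Escape = protein-positive crypts / crypts scored.

Values must be near zero, as no tolerable level has been established. Recurring patches will trigger a change of driver. Deletion PCR will not count as evidence of completeness.

**Outcomes.** Weighing will start by day 14. Escape will be rescored at necropsy and reported beside each animal's zinc values. Normal zinc in mosaic mice will be interpreted only as tolerance of partial loss.

**Adult arm.** Villin-CreERT2 knockouts and controls will receive 2 mg of tamoxifen by gavage on five consecutive days. Sampling will follow at least four weeks later, allowing Paneth cell turnover. This driver will be qualified independently, and the arm will not stand in for lifelong deletion.

**Uncertainty.** The rationale rests on one gene, compensation is unproven, and findings vary among laboratories. Recombination also depends on the floxed allele, so anyone applying this plan must verify their own combination.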